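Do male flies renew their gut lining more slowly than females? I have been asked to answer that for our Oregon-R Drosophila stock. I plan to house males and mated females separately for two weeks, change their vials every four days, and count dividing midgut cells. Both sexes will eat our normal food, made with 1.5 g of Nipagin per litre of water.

I should not assume that both sets of vials will stay equally clean. Mucous film keeps appearing in virgin female vials on one facility's preserved fly food, and it probably drives renewal up. Whether my males will get it is an open question, but if they do, it could narrow the sex difference.

I will therefore log each food surface daily, by sex. Without film, the recipe stays. With film, I will run both sexes on normal food and on 3 g of Nipagin per litre of water to learn whether doubling helps at all.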